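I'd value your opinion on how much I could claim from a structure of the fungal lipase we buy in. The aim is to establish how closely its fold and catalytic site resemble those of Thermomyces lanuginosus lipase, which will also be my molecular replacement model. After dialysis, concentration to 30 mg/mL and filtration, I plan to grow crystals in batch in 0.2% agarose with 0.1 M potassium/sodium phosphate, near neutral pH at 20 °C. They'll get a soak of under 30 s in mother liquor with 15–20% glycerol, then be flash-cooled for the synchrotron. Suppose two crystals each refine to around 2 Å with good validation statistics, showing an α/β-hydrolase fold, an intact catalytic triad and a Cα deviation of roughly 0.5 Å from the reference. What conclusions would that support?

Starting from the bottle, dialysis removes small additives, filtration removes aggregates, and crystallisation selects one species, possibly leaving other proteins and glycoforms behind. Your structure describes that species, so check its sequence against the density and by mass spectrometry. Some commercial lipases are the Thermomyces enzyme or close variants, which would make the resemblance an identification.

During growth, phosphate could bind and influence packing. To change your answer, though, it would have to rearrange the core or triad, which is implausible at 0.1 M and neutral pH, especially when the result matches the reference. Agarose, brief glycerol exposure and cooling should likewise have at most local effects, although the mobile lid may reflect crystal conditions.

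Finally, molecular replacement could carry the reference into your coordinates. At 2 Å, substantial errors would show in difference maps and R-free, and omit maps over the triad and lid will confirm those details.

You could therefore conclude that the crystallised lipase has essentially the same fold and catalytic architecture as Thermomyces lanuginosus lipase, reproduced in two crystals. Report the aligned residue count, triad and oxyanion-hole geometry, lid state and any bound phosphate. Equal activity, substrate specificity and lid behaviour in solution would need separate measurements.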